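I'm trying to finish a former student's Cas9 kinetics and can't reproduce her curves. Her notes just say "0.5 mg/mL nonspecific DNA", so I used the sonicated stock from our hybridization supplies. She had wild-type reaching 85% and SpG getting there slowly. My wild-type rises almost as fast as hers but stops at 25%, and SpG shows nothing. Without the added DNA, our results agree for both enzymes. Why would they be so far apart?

My best bet is that she used a different DNA, perhaps plasmid. At this dose plasmid mostly slows Cas9 down, whereas sheared genomic DNA can leave wild-type rising quickly to a low plateau and SpG at baseline. It probably traps RNP, though whether through its more varied sequences or its many ragged ends is unclear.

Hybridization stocks are also often supplied single-stranded or have been boiled, and single strands can pair with the guide and take RNP out of action.

Check the label and her order records, then run these side by side with both enzymes, comparing plateaus as well as rates:

- Use no competitor as your baseline.
- Use target-free plasmid at 0.5 mg/mL. This is the likeliest to restore her curves.
- Use known double-stranded salmon or calf thymus DNA at 0.5 mg/mL, never heated. If sheared, it may inhibit like yours.
- Use that same DNA boiled for ten minutes and chilled on ice. If it inhibits more, strandedness matters.
- Use your current stock at 0.01, 0.05, 0.2 and 0.5 mg/mL to find where SpG cuts measurably. If only this stock stalls wild-type, check for carryover such as EDTA or salt: ethanol precipitate it, wash and remeasure the concentration.

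If a reaction stalls, add fresh RNP. A second burst suggests that the enzyme was used up while the target remained cleavable.

Assemble Cas9 with guide before it meets any competitor, then start by adding it to premixed target and carrier. If none of these reproduces her results, order of addition is the next thing I'd look for in her notes.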